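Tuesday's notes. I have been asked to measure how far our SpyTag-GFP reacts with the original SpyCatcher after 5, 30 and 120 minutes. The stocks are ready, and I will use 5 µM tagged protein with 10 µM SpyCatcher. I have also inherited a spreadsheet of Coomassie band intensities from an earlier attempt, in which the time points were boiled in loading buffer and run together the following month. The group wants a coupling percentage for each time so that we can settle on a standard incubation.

My first thought was to boil each time point and save the tubes. But the incomplete reactions will contain both free partners, and boiling may not stop them for good, perhaps because some SpyCatcher refolds. Any extra conjugate is irreversible, so I could end up recommending too short an incubation.

I need to schedule backwards from the gel.

1. I will have the gel ready before noon and start separate reactions at 10:00, 11:30 and 11:55.
2. At noon I will add SDS buffer to all three, heat at 95 °C for five minutes and run them immediately.
3. I will calculate 1 − U/U0, where U is the unshifted SpyTag-GFP intensity and U0 comes from an equally loaded unreacted lane.

The inherited values are only upper bounds. The evidence on storage is thin, and its dependence on time and temperature is unknown, so I cannot correct them. If we ever need to store samples, I will first check that fresh and stored aliquots of an incomplete reaction agree, and that partners denatured separately and then stored together give negligible conjugate.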